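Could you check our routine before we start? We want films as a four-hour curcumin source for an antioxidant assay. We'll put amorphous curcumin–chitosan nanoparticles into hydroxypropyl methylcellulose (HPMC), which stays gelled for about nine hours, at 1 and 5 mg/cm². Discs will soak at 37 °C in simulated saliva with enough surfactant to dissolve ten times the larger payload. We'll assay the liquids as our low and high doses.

Most people would worry about saturating the liquid, but your tenfold reserve takes care of that.

What concerns me is that you label exposure by how much of a sparingly soluble compound goes in. When such compounds are concentrated, they can collect into unavailable forms, and the effective dose may drop. Plant extracts diluted from ethanol can damage cultured cells at low doses yet spare them at high ones, possibly because the harmful ingredients come out of solution.

Your crowded compartment is the swollen disc, where curcumin probably precipitates before reaching the bath. Your "high" sample may well be the weaker one, and you could conclude that extra curcumin reduces antioxidant activity.

So the routine needs changing. In this persistent gel, raising the loading can cut the absolute amount released, and the heavier discs may give up only a few percent, though your surfactant could change that figure. First measure curcumin in both liquids, diluting minimally and including low standards. Then recast both loadings in hydroxypropyl starch, which disintegrates sooner and gives up most of a high load within four hours. Don't spend time on another plasticizer or a little polyvinyl alcohol, since neither rescues heavily loaded HPMC. Plot antioxidant activity against the concentrations you actually measure.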